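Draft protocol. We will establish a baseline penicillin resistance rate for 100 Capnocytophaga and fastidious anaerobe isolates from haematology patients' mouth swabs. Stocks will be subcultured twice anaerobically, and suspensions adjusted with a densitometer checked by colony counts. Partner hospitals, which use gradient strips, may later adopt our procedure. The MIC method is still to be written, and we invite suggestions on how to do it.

Comments. Uneven inocula would be most people's first objection, but your count-checked densitometer takes care of them.

The open question is whether a handy method may replace the reference when the aim is to count a minority. Such a method can agree on most samples simply because most are negative, while overlooking many of the positives that you set out to count.

If you follow your partners, that minority is at risk. Penicillin strips tend to underread MICs in these organisms, for no established reason, and could miss roughly half of the resistant isolates, although evidence for that size is limited. Your baseline would be too low, and a later switch of method could look like rising resistance.

Treat any strip rate as a probable underestimate until the susceptible results are confirmed:

1. Run strips, then agar dilution on every isolate, above all those called susceptible.
2. Use doubling dilutions spanning the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K.
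3. Spot about 100,000 colony-forming units, include reference strains, and read after 48 hours anaerobically, extending only if drug-free controls grow poorly.
4. Using one breakpoint, divide false-susceptible results by the reference-resistant isolates, not by all 100. Aim for at most 3%.
5. Report the agar dilution rate as your baseline.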